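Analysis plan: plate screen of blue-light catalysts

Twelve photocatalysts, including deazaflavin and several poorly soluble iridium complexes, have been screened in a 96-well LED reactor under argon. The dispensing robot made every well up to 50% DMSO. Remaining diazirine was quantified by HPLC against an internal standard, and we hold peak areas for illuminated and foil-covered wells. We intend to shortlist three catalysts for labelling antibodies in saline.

Deazaflavin will be ranked only after a repeat in buffer. When illuminated, it turns DMSO into dimethyl sulfone and degrades faster, so this plate probably undersells it regardless of the detector.

New wells will contain 196 µL of phosphate-buffered saline plus 2 µL each of the 10 mM diazirine and 1 mM catalyst DMSO stocks, giving 2% DMSO. We will sample at 1, 2, 5 and 15 minutes and compute percentage conversion as 100 × (1 − lit/covered), using standard-normalised areas. Insoluble complexes will stay in 50% DMSO, but buffer results will count most in shortlisting.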